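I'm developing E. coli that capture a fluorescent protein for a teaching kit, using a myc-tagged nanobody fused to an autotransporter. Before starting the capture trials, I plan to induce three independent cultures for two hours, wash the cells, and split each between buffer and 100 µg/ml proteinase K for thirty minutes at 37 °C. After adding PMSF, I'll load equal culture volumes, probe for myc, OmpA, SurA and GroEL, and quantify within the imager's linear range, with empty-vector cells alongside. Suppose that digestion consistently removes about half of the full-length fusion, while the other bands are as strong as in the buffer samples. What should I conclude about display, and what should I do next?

That result would be good evidence that some of your fusion reaches the surface. The main alternative is that proteinase K entered damaged cells, but it should then also attack SurA and the periplasmic domain of OmpA, and both remain intact. Unchanged GroEL argues against the treated samples simply losing cells during handling. Digestion continuing after lysis is also unlikely, given the PMSF and the survival of those markers. Empty-vector cells establish the identity of the myc band, and linear imaging across three cultures makes a twofold drop credible.

The markers do differ from your fusion in one respect, because they come from every cell, whereas expression might be concentrated in a minority. A small, leaky, strongly expressing population could lose fusion without noticeably changing the other bands. I think that is unlikely to explain a consistent loss of half the signal, and your capture trials will test it more usefully than another blot would, since working display should retain fluorescent protein across many intact cells.

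I would be cautious about calling this 50% display. The surviving fusion could be awaiting export, or it could already be outside but protected by tight folding or neighbouring lipopolysaccharide. The blot also cannot distinguish partial exposure on every cell from full exposure on some, or show that the nanobody binds its target. None of this requires resolving first, because the kit only needs enough working nanobody to give a visible signal, and even a modest exposed fraction may supply that.

Conclude that roughly half of the full-length, myc-detectable fusion is accessible to external protease under these conditions, with no detectable loss of outer membrane integrity. Then go straight to the capture trials with the same two-hour induction, comparing the fluorescence retained after washing with that of your empty-vector cells.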